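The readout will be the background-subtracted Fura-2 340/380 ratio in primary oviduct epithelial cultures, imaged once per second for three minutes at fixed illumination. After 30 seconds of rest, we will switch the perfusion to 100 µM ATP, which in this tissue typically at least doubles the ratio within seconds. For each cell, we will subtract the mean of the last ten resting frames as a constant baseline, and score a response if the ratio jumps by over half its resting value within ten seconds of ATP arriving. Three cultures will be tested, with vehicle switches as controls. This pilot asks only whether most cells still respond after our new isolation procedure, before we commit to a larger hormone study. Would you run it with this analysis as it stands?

The main analytical question is whether a constant baseline remains valid over the scoring window. Bleaching and dye leakage can shift a Fura-2 ratio, since they do not necessarily cancel between wavelengths. However, the baseline comes from the ten seconds before the switch, and scoring ends ten seconds after ATP arrives. Drift would have to exceed half the resting ratio over that short interval to mimic a response. Anything so severe would be obvious in the resting and vehicle traces, and drift later in the recording does not enter the score.

The next concern is whether the threshold treats cells fairly. Loading differences largely cancel in the background-subtracted ratio, and each cell is judged against its own resting value. The expected rise of at least 100% comfortably clears a 50% threshold, while one frame per second should capture a response developing over seconds. Cells left with high resting calcium by the isolation might fall short, but that would be a relevant sign of impairment for this pilot.

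Switching the perfusion could itself stimulate these cells through shear, or move them within the field. The vehicle switches share both disturbances and would expose them. Timing the window from ATP arrival also keeps tubing delay from creating false negatives. Some cells might be recruited through their neighbours, although with 100 µM ATP bathing the whole field, this distinction has little bearing on whether the cultures remain responsive.

Finally, three cultures would be thin support for a precise response rate or a subtle comparison with the old isolation method. They are reasonable for seeing whether a majority of cells responds in each culture, which is all that is being asked.

I would run the pilot with the analysis as it stands.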